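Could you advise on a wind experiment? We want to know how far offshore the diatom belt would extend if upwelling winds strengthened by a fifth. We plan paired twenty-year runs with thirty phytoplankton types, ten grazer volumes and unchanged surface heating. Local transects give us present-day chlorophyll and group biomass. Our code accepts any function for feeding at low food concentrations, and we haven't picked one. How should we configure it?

You are locating the boundary between two sets of competitors, so any protection you build in can move it. Protection applied evenly probably pushes it in favor of the side that needs the least nutrient, since being eaten was that side's chief restraint.

For you, that side is the offshore community of tiny cells. A single low-food setting could extend it all the way to the beach, leaving no belt in either run and suggesting that winds hardly matter.

Avoid giving all grazers the same refuge. Ivlev, sigmoid and fixed-threshold versions can each leave diatoms scarcest, and the last two do so with convincing chlorophyll. The sole known exception among refuge forms is a threshold rising with grazer volume, which has support from just one regional model.

Begin with T = 0.012·V^0.27 mmol C/m³, for V in µm³, and let each grazer feed only on the surplus above T. Under present winds, compare this, a coefficient of 0.025 and a shared control with your biomass transects. Strengthen the winds once the baseline puts the belt where you observe it.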